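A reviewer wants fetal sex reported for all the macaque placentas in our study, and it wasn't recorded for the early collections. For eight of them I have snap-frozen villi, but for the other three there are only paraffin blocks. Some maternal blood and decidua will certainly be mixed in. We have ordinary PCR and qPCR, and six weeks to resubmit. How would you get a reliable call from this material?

I'd use qPCR for SRY with an autosomal control. The mother has no Y chromosome, so her tissue only dilutes a male signal. The main risk is calling a poor or mostly maternal sample female.

1. Rinse and trim about 20 mg of frozen villi. For the blocks, locate villi on an H&E and scrape that area from three to five 10 µm sections, using a fresh blade per block. Extract these with an FFPE kit that includes crosslink reversal.
2. Choose published macaque assays, checked against your species, with similarly sized amplicons of about 70 to 120 bp to suit fragmented DNA.
3. Run 10 to 20 ng in triplicate alongside known male and female macaque DNA, extraction blanks, and 1% and 10% male DNA in female DNA. Include later placentas of known sex, ideally also in paraffin.
4. Call male when SRY amplifies consistently within a few cycles of the autosomal target. Call female only when SRY is absent and the autosomal signal matches an input at which your male mixtures are reliably detected.
5. Re-extract anything weak or inconsistent, and test a 1:5 dilution for inhibition. Confirm paraffin females with a second Y target, such as multicopy TSPY.

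This should take two to three weeks, so start with the blocks, and report any that remain ambiguous as undetermined.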